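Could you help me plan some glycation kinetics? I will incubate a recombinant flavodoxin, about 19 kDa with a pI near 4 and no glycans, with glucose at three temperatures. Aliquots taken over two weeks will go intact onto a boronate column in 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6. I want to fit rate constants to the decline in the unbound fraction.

Change your starting buffer to 100 mM ammonium acetate, pH 8.6, and leave out the magnesium. For one protein of this size and acidity, either 250 mM buffer or added MgCl2 swells the bound peak of unstressed material, most likely with unglycated protein. At 100 mM only a few percent binds, and glycated molecules are mostly still caught. If flavodoxin behaves likewise, your planned buffer could distort the whole curve.

Before the time course, inject unstressed and glucose-heated protein twice each at 100 and 250 mM. Don't dilute further, or you risk irreproducible separations. Use 400 mM sorbitol in running buffer for elution, since less shrinks the peak, then clean with 100 mM acetic acid.

Heating can create unglycated variants that still bind, so call your constants apparent. Intact mass spectrometry distinguishes these from +162 Da glucose adducts. Use it on both fractions if the control stays high or the samples become indistinguishable.

A control that is already low at 250 mM lets you keep that strength. Otherwise, when 100 mM gives a few percent with the heated sample consistently well above it, run every time point there.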